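A neurophysiologist would naturally expect the G42 mouse reporter, which marks fast-firing inhibitory neurons in neocortex, to mark them throughout the brain. In piriform cortex, however, it picks out slower cells that need much less current to fire. A label's meaning can change outside the setting where it was established.

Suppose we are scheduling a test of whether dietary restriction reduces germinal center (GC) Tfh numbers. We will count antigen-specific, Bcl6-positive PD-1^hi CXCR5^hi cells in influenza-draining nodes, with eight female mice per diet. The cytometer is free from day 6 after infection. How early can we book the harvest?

Moving this gate to an earlier day resembles moving the reporter to another region. At days 6–7, before GCs exist, it can contain many cells with merely intermediate Bcl6. A dietary effect on priming could then be reported as GC-Tfh loss. Much higher Bcl6 comes with mature GCs, around day 14. Not every lab sees this pattern, so let a pilot set the booking:

1. Sample both diets at days 7, 10 and 14, holding gates constant.
2. Count GC B cells and image GL7+ IgD-negative areas.
3. Record Bcl6 mean fluorescence intensity in naive, intermediate (PD-1+ CXCR5+) and high-gate cells.
4. Book a day when controls have GCs and high-gate Bcl6 clearly above intermediate, and keep both measurements in the main experiment.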